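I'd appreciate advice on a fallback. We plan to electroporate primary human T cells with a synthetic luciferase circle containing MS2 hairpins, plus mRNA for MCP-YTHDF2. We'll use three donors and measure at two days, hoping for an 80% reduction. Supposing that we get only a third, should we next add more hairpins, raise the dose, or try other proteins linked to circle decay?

All three ideas keep the assumption that the best effector is one that naturally handles this kind of target. Artificial recruitment loosens that connection. A protein with no obvious business at the target can be much stronger, probably because it enlists other cellular machinery.

A one-third reduction would be close to the roughly 40% that YTHDF2 gives on plasmid-derived circles, so it needn't signal poor delivery or too few hairpins. You could spend your donor cells optimising a modest repressor.

Try CNOT7 and DCP1A next. Although they belong to tail and cap removal, either can suppress a synthetic circle by more than 90% when tethered, and CNOT7 doesn't need its catalytic activity to repress. I can't promise the same in primary T cells, so measure it there.

Run both beside YTHDF2 and Flag-MCP in cells from each donor, using capped, tailed effector mRNA. Take 6:1:1 for effector, target and hairpin-free reference circle as a starting ratio. Move forward with a fusion if it meets your 80% goal, requires the hairpins, and leaves the raw reference signal unchanged.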